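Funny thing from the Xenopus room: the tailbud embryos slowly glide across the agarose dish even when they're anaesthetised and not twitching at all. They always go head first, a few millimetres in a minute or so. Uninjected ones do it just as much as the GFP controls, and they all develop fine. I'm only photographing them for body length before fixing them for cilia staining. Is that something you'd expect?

Yes, that's completely normal, and you're watching the very cilia you're about to stain. Tailbud epidermis is dotted with multiciliated cells that drive fluid from head to tail, which pushes the embryo head first over a slippery surface like agarose. Tricaine blocks nerve impulses and so stops the twitching, but the cilia beat without any nervous input. A few millimetres a minute is an ordinary speed, and the gliding fades at tadpole stages as those cells are lost.

For the photographs, a short exposure is usually all you need. At 3 mm a minute, an embryo moves only half a micrometre in 10 milliseconds. If they keep wandering out of frame, rest them on their sides in shallow grooves cut or moulded in the agarose, or lower the liquid level a little while keeping them covered. I'd avoid methylcellulose or much handling with forceps, because you want the skin clean and intact for staining. Move them with a wide-bore pipette and keep them away from the air surface, which can tear the epidermis.

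Keep them flat and at matched stages, photograph a scale at the same zoom, and measure along the body axis if any are curved. You could also photograph them after fixation, provided you treat every group alike, since fixing can shrink them slightly.

If you have an experimental group that might affect cilia, the gliding is a useful free readout, and people do use it as an assay. Before fixing, put about ten embryos per group on level agarose in the same depth of medium, let the liquid settle, and take a frame every few seconds for two or three minutes. Manual tracking in Fiji will give you their speeds. Slow gliding with normal-looking cilia would hint at a beating or polarity defect that staining alone could miss, although bent or swollen embryos can also move poorly. Otherwise, just carry on as you are.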